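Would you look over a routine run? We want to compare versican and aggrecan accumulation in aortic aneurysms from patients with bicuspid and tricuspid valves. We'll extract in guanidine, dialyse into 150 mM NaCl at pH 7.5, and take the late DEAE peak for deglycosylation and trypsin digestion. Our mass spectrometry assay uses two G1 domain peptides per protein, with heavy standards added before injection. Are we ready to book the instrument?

The usual fear is that guanidine will prevent binding, but your dialysis deals with that. What catches my eye is that one preparation has to represent every form of each target. A purification has its own requirements for entry, and a whole subpopulation can fail them without leaving any sign in the product. In bacteria making two kinds of protein-shelled enzyme compartment, the standard preparation for either can miss the other's activity altogether, although the reason there is unknown.

Your late peak admits molecules bearing glycosaminoglycans. Aneurysm wall can be rich in cleaved G1 that has no chains and elutes earlier, and standards added afterwards cannot correct for it. Both groups will read low, and whichever has more cleavage could wrongly appear to accumulate less.

Change the sample before you book. In this tissue, G1 peptides from both proteins give less signal in the late peak than in unfractionated extract. The column buys only about threefold for proteoglycans generally, and G1 loses more than it gains. Set aside dialysed extract, deglycosylate and digest it, and run your G1 assay on that. If you also want the chain-bearing forms, test C-terminal G3 peptides alongside G1 in the late peak. Report them separately, because G3 tends to rise as G1 falls and a combined value can conceal both.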